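Anyone skimming a draft bacterial genome might think the organism had shed half its transfer RNA genes. In fact, those genes cluster in repeats that short, unpaired reads cannot span, and they fall out during assembly however much is sequenced.

Cloning a balanced pool of synthetic DNA into bacteria can likewise leave many designs missing, for unresolved reasons, and picking extra colonies helps little. In both cases the loss is selective, so persistence doesn't repair it.

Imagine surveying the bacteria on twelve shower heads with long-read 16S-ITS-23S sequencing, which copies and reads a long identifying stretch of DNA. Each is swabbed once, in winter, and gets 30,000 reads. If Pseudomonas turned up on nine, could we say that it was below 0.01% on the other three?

That figure treats a processed mixture as a fair sample of the original, although processing can strip out particular sequences. Pseudomonas could be the lost gene or design, and extra reads the extra colonies. A well-colonised shower head would then look nearly free of it.

This method can miss a genus that forms a tenth of a community, even while finding it in other samples. Neither deep sequencing nor nine positives supports an upper limit. Nobody knows why it happens, and laboratories' experiences differ, so check. Run the same DNA through short-read 16S sequencing with different primers, alongside known positives and extraction blanks. Without that confirmation, say only that Pseudomonas was not detected and could still be abundant.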